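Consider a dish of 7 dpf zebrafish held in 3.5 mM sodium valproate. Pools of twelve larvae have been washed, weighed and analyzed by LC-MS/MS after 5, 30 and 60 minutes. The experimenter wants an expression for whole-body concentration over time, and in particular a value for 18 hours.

Drug enters from a bath of concentration B and leaves in proportion to the internal concentration C:

dC/dt = kin × B − kout × C.

If both coefficients are fixed and C starts at zero, integration gives

C(t) = (kin × B / kout) × (1 − exp(−kout × t)).

Nothing requires kin/kout to equal one. For largely ionized valproate, expect C/B around 0.01–0.03.

Moreover, holding B constant does not fix the coefficients in a larva with a functioning liver and kidneys. If uptake weakens or elimination strengthens until kout × C exceeds kin × B, the derivative turns negative. Early samples cannot predict this. A sensible planning shape is 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, ending near 30 µM here.

It follows that the late value must be measured. Add 3, 8 and 18 hours, replicate on three days, and calibrate in matrix for 3.5–350 µM internally. Calculate µM as (ng/g)/144.2 for valproic acid, assuming 1 g/mL. The decline varies between laboratories and its mechanism is unproven, so inspect your curve and fit a plateau only if it levels off.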